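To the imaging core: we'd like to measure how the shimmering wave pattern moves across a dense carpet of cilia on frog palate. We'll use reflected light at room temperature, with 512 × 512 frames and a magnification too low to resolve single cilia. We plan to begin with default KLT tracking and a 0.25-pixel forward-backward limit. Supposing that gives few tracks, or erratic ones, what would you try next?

Your images will consist of many similar crests, none of which holds its shape. Following one by its local appearance is probably ambiguous, because the closest likeness in the next frame may belong to another crest. Cropping more tightly removes the context that could tell them apart.

If the tracker hops between ciliary waves, their motion will seem more variable and less persistent than it is, and healthy tissue could look poorly coordinated. We can only suspect this for cilia. Large false jumps, whatever their cause, can happen on rippling water, even with the default 31-pixel window and three pyramid levels.

We would therefore borrow the approach for water, which is to go much larger, however tempting a more local measurement seems. Use a 129 × 129 window and one level, and raise the forward-backward limit to about 8 pixels, because 0.25 can eliminate most water trajectories. Expect finer motion to be averaged away.

Send us a short clip first, and we'll compare widths of 31, 65 and 129 pixels by overlaying tracks, looking for isolated speed spikes and counting survivors. We would go below 129 only if hops were no more frequent.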